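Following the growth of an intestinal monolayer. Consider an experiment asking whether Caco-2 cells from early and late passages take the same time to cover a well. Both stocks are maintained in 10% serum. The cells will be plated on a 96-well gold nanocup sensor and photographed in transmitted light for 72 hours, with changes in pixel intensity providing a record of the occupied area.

Coat the gold with polyethyleneimine (PEI) and seed 20,000 cells per well. Use 50 µL at 100 µg/mL for two hours at 37°C, rinse twice with sterile water because unbound PEI is toxic, and take the cell-free baseline afterwards. This positively charged film spreads cells within the sensor's shallow reach, generally giving more Caco-2 signal than serum on bare gold, poly-L-lysine or collagen IV. Halving the inoculum to leave growing room makes the signal sparse. Findings vary between laboratories, so verify the benefit against uncoated wells on your own plate.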